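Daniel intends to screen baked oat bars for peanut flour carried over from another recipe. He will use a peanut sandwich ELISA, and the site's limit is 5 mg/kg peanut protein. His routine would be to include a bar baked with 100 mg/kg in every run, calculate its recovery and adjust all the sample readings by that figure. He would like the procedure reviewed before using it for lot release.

The plan assumes that recovery at 100 mg/kg also applies at 5 mg/kg. For ovalbumin in wheat cookies measured with the Morinaga kit, that assumption fails, and corrected trace results are about half the true content. The decline is not established for peanut in oat bars, so Daniel should test his factor as follows.

1. Hold any lot that would fail at a plausible low recovery until the references have been measured.

2. Make one batch at the limit, adding peanut flour as a diluted premix before baking. Match the production recipe and process. Calculate the true concentration as peanut protein added divided by finished mass, which allows for baking loss. One kilogram of finished bars needs 5 mg of peanut protein.

3. Assay three separate extractions beside the 100 mg/kg reference and a peanut-free blank. Divide each reference reading by its true concentration to obtain recovery.

4. If the recoveries agree, and are precise enough to expose a gap that would alter a release decision, keep the single factor and stop here. If they are too scattered to tell, improve the precision and repeat.

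5. If recovery at the limit is clearly lower, make another batch from a fresh premix, because an underdosed batch would mimic poor recovery. If the gap disappears, keep the factor.

6. If the gap remains, prepare a blank and references at 2.5, 5 and 10 mg/kg, and extract them with the samples.

7. For numerical results, first try interpolation. For a reading y between neighbouring reference readings y1 and y2, with true contents c1 and c2, use c1 + (y − y1)(c2 − c1)/(y2 − y1). Check its accuracy with an independently prepared 5 mg/kg batch, and do not extrapolate below the lowest level.

8. With this calibration in place, release only lots that read below the 5 mg/kg reference by more than the measurement uncertainty.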